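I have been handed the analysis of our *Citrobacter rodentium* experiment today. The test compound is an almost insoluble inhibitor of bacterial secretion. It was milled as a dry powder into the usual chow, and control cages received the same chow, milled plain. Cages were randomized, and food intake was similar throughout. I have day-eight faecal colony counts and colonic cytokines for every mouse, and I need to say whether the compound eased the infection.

An insoluble anti-infective makes me ask what carried it. DMSO/PEG400 can suppress bacteria and inflammation by itself, shrinking the benefit visible against matched controls. But this powder went dry into ordinary food, so no solvent was treating either group. The plain-chow mice show the normal course of infection, and I can use the usual comparison. I will log-transform the readings, average within cages because cages were randomized, and compare diets with Welch's t-test. Then I will report fold changes with 95% confidence intervals as the compound's effect.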